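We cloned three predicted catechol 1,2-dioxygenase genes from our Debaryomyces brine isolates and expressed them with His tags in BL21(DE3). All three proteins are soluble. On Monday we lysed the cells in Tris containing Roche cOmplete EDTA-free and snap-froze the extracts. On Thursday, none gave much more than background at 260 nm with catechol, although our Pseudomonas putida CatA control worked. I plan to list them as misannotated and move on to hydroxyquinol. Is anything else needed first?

Calling these genes misannotated could discard three working enzymes. Your protease inhibitor cocktail can reduce yeast catechol 1,2-dioxygenase activity to a few percent, and snap-freezing can eliminate it. CatA may simply tolerate that treatment better. These hazards are known from a single enzyme, so test each candidate.

Regrow the strains and divide each fresh pellet in two. Lyse both portions cold at pH 7.5 without EDTA, giving only one the cocktail. Assay immediately at 260 nm in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol at 20-25°C. Keep CatA as a control and subtract the empty-vector rate.

Next, expose some cocktail-free extract to Monday's dose for the same time it spent unfrozen in that buffer. A candidate that works without cocktail and slows when it is added is functional. Do not substitute desalted Monday extracts, since the loss may be permanent.

Save iron loading, tag position and alternative substrates for candidates that still fail. Hydroxyquinol turnover alone would not justify renaming them, because one enzyme can accept both substrates.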